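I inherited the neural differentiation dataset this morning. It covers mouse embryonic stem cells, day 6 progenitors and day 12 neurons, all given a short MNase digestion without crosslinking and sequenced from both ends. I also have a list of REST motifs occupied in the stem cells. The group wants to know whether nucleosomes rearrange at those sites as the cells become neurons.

My first decision is what to count as a nucleosome. Occupied REST sites can protect roughly 122–137 bp in this preparation. With a 130–200 bp selection, departing REST could therefore look like nucleosome eviction.

I'll follow that short class separately and build the flanking profiles from linker-bearing fragments of 162–188 bp. Dropping 138–161 bp, canonical 147 bp reads included, costs depth but buys separation.

Other labs don't all see the same footprint, so I need a plot of length against midpoint offset in the stem cells. I'll put my lower nucleosome limit above the motif-centred cloud, then fix both windows for all stages, provided digestion is comparable.

Each profile gets 10 bp midpoint bins, three-bin smoothing and division by its regional mean. I'll cluster sites on stem cell central signal and follow those same groups through day 12.

The arrays may survive while the centre fades, so they can't tell me whether REST remains. Any claim about identity or departure must wait for REST ChIP at each stage and H3 ChIP at light and heavier digestion.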